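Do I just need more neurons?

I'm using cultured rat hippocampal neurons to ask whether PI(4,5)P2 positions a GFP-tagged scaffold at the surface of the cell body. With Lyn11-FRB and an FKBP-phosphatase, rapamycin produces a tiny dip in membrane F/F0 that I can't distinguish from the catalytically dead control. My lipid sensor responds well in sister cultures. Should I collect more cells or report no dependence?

Comparing F/F0 between active and dead enzyme is the customary test, but it misses anything Lyn11-FRB did before recording began. The anchor can reduce a peripheral protein's membrane pool in both groups, and dividing by F0 makes whatever remains look complete. Extra neurons won't expose that, and neither will your sensor.

Spend the next culture on scaffold alone, scaffold with anchor, all components, and plain GFP. Hold expression, total DNA and imaging day constant. From mean membrane (M) and cytosolic (C) fluorescence, compute L = 100 × M/(M + C) and leave it unscaled. If the anchor pushes L toward plain GFP, even full release would produce a small dip. Nobody knows how common this is, so measure it.

Then challenge the negative result in anchor-free neurons, using around 14 hours of constitutively active 5-phosphatase IV against inactive enzyme and scaffold alone. Sister coverslips should lose membrane PI(4,5)P2 sensor but retain a phosphatidylserine sensor. Scaffold loss specific to the active enzyme supports dependence, though it does not prove direct binding.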